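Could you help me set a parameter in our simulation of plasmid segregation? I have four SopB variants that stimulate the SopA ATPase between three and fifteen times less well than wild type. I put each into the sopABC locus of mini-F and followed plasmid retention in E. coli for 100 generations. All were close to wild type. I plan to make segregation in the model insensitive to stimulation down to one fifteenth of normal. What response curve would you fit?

Hold off on fitting. Partition genes expressed beside their centromere can conceal large defects, even under a constitutive promoter, so your plateau may depend on the layout. In mini-F, effects of severalfold or less can become hundreds-fold when the proteins come from another plasmid.

1. Move each complete sopAB operon onto a compatible low-copy vector. Pair it with a mini-F retaining sopC but lacking sopAB and killing systems.
2. Run empty vector to find the loss ceiling, and adjust expression until wild type stabilizes fully.
3. Select only for the supply vector. Calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n counts generations.
4. Confirm similar protein levels and copy numbers, with intact DNA binding, SopA binding and self-association.
5. For both layouts, plot L(mutant)/L(wild type) against wild-type activity divided by mutant activity.

Your existing curve describes what natural mini-F tolerates, while the new one ranks alleles under sensitized conditions. The amplification is known from few alleles, so check it with yours. Leave the threshold as an uncertain parameter, because neither curve fixes the minimum activity needed in cells.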